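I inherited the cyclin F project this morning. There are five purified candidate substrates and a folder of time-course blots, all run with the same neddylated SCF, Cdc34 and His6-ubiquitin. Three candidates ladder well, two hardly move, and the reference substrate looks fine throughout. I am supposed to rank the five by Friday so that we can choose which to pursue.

I could just quantify these blots, but His6 on ubiquitin can suppress one substrate and spare another, so the healthy reference doesn't clear my two laggards. Evidence on how often this happens is thin, which means I need to check. I'll run both laggards and the reference with equal concentrations of tagged and untagged ubiquitin, keeping the E2 and everything else fixed. Selective rescue would mean the old order was biased. Friday's ranking will use untagged ubiquitin for all five, scored by initial ligase-dependent fractional loss of the unmodified band.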